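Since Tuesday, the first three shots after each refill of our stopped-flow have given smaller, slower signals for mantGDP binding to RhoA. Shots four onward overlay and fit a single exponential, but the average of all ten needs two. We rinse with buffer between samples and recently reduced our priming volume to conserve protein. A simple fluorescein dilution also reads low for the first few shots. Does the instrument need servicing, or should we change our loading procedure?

Change the loading procedure first. The reduced priming volume is almost certainly leaving rinse buffer in the lines, diluting your first shots. That makes binding both smaller and slower, and explains why fluorescein also reads low. Averaging traces with different rates then creates the apparent second exponential.

Restore the old priming volume and repeat the fluorescein test after your usual rinse. If the first recorded shot matches the later ones, no service is needed. Your existing data should be usable too: exclude shots one to three consistently, note why, and fit the rest with a single exponential.

To conserve RhoA, empty the rinse buffer fully from the drive syringes before loading, and use one larger fill rather than several small ones. For a concentration series, leave RhoA in its syringe and work from low to high mantGDP without buffer rinses. You will still need to flush through each new concentration, so prime just that side if your instrument allows it.

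If fluorescein still reads low after generous priming, work the syringes back and forth to expel trapped air, and check the valves and fittings for leaks. Call for service if you find a leak you can't stop or the later shots cease to overlay.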